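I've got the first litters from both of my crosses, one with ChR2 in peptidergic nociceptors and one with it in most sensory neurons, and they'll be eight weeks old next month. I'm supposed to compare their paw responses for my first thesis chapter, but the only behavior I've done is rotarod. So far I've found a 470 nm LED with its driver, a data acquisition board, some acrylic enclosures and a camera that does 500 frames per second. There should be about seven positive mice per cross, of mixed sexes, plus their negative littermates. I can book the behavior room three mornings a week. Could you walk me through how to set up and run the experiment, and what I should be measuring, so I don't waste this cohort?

Compare responses to both brief pulses and slow ramps of light. Pulses fire afferents together and can hide differences that ramps reveal, though your lines may not separate. Rehearse on spare mice first.

1. Check that your animal protocol covers this. Borrow a power meter, and get a glass platform, focusing lens and red or infrared lighting.
2. Fix the LED beneath the glass with a spot about 3 mm wide, and measure irradiance at paw level. Run the driver's analog input and trigger the camera from the board, filming side-on with the light visible.
3. Have someone code the mice, including negative littermates, which get full ramps to control for light and heat.
4. In week one, handle them and habituate them to the enclosures for 45 minutes each morning.
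5. Pilot 10 ms pulses at roughly 0.1 to 20 mW/mm² on two positives per cross, then fix five intensities spanning threshold. Lengthen the pulse if nothing responds. Also pilot one 15 second linear ramp from zero for everyone, aiming for withdrawal at 1 to 2 seconds in the faster line. End the light at withdrawal.
6. Over three or four sessions per mouse, collect six trials per intensity and at least seven ramps in random order. Let mice settle for 30 minutes, stimulate only when they are still and awake, and alternate hind paws two minutes apart. Balance crosses across mornings and run sexes separately.
7. Score withdrawal, latency to first movement, and shaking, licking or guarding over the next 30 seconds, using a phone for that longer view. Later withdrawal needn't mean less pain.

Analyze with the mouse as your unit, showing sexes but pooling them. For pulses, compare response probability and latency, separating any fast and slow clusters. For ramps, compare each mouse's median latency and variability (SD/mean), keeping nonresponses as censored at 15 seconds. Finally, collect ganglia and skin, because expression differences could explain behavioral ones.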